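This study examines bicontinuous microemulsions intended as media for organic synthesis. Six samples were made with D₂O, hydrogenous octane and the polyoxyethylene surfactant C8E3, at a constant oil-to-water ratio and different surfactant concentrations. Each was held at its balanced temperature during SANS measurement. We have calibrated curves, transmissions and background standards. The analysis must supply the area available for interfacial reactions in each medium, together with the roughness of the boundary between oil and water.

The conventional route is a Porod fit with a diffuse boundary, and its weakness is that it allows only one step in scattering length density. That matters for bulky hydrogenous sugar headgroups, which probably introduce a third level and can push the fitted area up and the roughness down. C8E3 is an ethoxylate, and our samples contain no sugar surfactant. We will therefore follow the conventional route.

1. The correlation peak will be fitted on its own with the Teubner–Strey model, giving the repeat distance d and correlation length ξ. Transmissions will be reviewed, because multiple scattering in strongly scattering samples can reduce ξ.

2. The incoherent level will be set from the standards and subtracted, so that it cannot trade off against the tail parameters.

3. Intensities beyond the peak will be fitted to I = Kq⁻⁴exp(−q²t²), yielding the amplitude K and roughness t. A flat stretch in q⁴exp(q²t²)I against q will confirm the chosen range.

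4. The invariant, Q = ∫q²I dq, will be evaluated with one set of extrapolation and diffuseness conventions for all six media, since changing conventions would shift their areas relative to one another.

5. The area per volume will follow from S/V = πφ(1−φ)K/Q, in which φ is the octane volume over the summed octane and D₂O volumes.

6. As routine quality control, we will evaluate (d/2)(S/V)/[φ(1−φ)], which should be near 6–7 for these bicontinuous structures. A logarithmic plot of d against S/V should have a slope close to −1. An outlier will prompt a check of its composition, temperature and data reduction.

7. The final table will list d, ξ, S/V and t, with uncertainties that include the background estimate. For curves with a clean plateau, the areas will go directly into the reaction-rate analysis and t will be interpreted as roughness in the normal way.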